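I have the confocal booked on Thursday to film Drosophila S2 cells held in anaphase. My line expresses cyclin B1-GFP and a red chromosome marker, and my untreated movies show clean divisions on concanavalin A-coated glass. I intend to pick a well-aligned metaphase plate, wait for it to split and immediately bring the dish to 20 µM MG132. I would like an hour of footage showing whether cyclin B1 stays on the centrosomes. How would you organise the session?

Waiting for the split works in human U2OS and RPE1 cells, but MG132 acts so slowly in S2 cells that yours would exit mitosis first.

Instead, mark many metaphase cells, take baseline images and add 20 µM MG132 straight away. Leave it in and visit each position every five minutes for at least two hours. Keep cells whose sisters separate about 30–60 minutes after addition. Earlier ones will generally exit, and the remainder will probably stay in metaphase. The evidence for this interval is thin, so check each cell's fate against its onset time on Thursday.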